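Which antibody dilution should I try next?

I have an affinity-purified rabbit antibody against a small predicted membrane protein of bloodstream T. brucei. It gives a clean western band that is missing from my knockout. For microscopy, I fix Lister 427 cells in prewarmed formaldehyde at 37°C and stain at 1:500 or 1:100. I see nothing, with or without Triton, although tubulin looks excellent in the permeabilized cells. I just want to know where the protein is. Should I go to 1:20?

Change the fixation temperature before spending more antibody. In bloodstream cells, formaldehyde at 37°C can make proteins beneath the VSG coat undetectable. The likely reason is that warm, mobile VSG gets cross-linked into a roof over its shorter neighbours, while cold fixation preserves gaps. Triton cannot dissolve that roof. Tubulin stains in permeabilized cells either way, so your control cannot warn you.

What matters most is chilling the cells themselves before they touch fixative.

1. Have the centrifuge at 4°C, with 6% paraformaldehyde and buffer on ice. Use PBS at pH 7.5 plus 10 mM glucose and 40 mM sucrose. Don't omit the glucose, as starved cells can shed their coat.
2. Tip the culture straight into five volumes of ice-cold buffer.
3. Spin at 4°C, discard the supernatant, and give one more cold wash to clear the serum.
4. Gently resuspend in ice-cold buffer and mix 1:1 with the cold fixative, for 3% final. Leave at 0°C for 10 minutes. Don't compromise on room temperature.
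5. Wash twice, ideally cold, and settle onto poly-lysine slides.
6. Block for an hour in 5% BSA with 0.1 M methylamine, then stain. You can now work at room temperature.

Prepare warm-fixed cells alongside, stain both batches with and without 0.1% Triton, and keep exposures identical. Signal in all four suggests an exposed surface epitope, like VSG. Signal only with detergent, at either temperature, suggests an internal one, like tubulin. Signal only after cold fixation, with no need for detergent, suggests an external epitope under the coat, like ISG-70. Include those three controls and your knockout.

The evidence is qualitative and covers just GPI-PLC and ISG-70, so your protein may behave differently. If a pattern appears, use a fluorescent fusion to check that chilling hasn't moved it, and confirm surface exposure with a non-penetrating label.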